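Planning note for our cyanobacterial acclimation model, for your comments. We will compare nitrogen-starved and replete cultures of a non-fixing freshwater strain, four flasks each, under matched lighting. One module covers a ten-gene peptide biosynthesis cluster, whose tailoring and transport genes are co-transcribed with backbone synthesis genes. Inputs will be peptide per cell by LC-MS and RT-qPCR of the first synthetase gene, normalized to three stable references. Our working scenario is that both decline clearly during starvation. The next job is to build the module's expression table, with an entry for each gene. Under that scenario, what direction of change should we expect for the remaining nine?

Co-transcription suggests marking all nine as down, so the question is how far one amplicon can speak for the cluster. Matched lighting, four flasks and three stable references make me willing to accept the measured decline, even though bleaching will alter the light each cell receives. The fall in peptide adds little about the other transcripts, since a shortage of amino acids could lower production whatever they do.

Your description sounds like the microcystin cluster of Microcystis. If so, there are two divergent operons, mcyABC and mcyD through mcyJ, with tailoring and transport genes toward the far end of the second. An assay for mcyA doesn't sample that transcript at all. The central promoter region also binds the nitrogen regulator NtcA, so starvation acts as a direct regulatory signal as well as cutting supplies, and it needn't affect both directions equally.

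Even within one operon, showing that genes can share a transcript doesn't show that all their RNA comes from it. Internal start sites, processing and unequal decay can separate downstream genes from the first, and starvation changes both sigma factor use and RNA turnover. Tailoring and transport transcripts could therefore hold steady or rise while synthetase transcripts fall. Filling in nine decreases would build coordination into the model without having observed it.

I'd expect, with moderate confidence, a decline in the backbone genes directly following your assayed gene, and more tentatively in the other backbone genes. Mark those as inferred decreases. For tailoring and transport genes, enter the direction as undetermined, with an increase a real possibility. Then run RT-qPCR for the nine on the same RNA before fixing the table.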